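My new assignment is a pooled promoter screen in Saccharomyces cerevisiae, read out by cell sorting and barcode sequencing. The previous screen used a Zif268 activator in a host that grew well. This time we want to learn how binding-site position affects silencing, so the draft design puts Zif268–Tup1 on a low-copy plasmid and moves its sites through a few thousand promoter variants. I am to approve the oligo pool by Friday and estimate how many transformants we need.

Before counting transformants, I have to ask whether any would grow. Every cell would carry Zif268–Tup1, a fusion that can prevent usable colonies even at low copy number and moderate expression. The likely reason is that its nine-base site also occurs near essential host genes. Last time those sites received an activator, so that screen offers no reassurance. Selection could also favour cells with a broken repressor, making good promoters look unresponsive.

I will redesign the pool around tet operators now, before we pay for it. The repressor will be TetR, an SV40 nuclear localisation linker and Tup1, expressed from the HAC1 promoter. TetR's 19-base operator is unlikely to occur by chance, and this fusion is compatible with normal colony growth. A TEF1 promoter with four operators will be my positive control, and I will score each variant against itself without repressor.

The growth evidence is slight and descriptive, so I will first transform the screening host with the repressor, beside an empty vector. Once it grows, silences the control and releases it in 50 µM tetracycline, I will size the library.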